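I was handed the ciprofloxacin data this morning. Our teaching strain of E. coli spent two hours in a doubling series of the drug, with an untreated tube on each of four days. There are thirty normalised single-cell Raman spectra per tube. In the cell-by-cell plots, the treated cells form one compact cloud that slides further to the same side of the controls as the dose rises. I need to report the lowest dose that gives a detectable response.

Can I average these? That goes wrong when susceptible cells move in opposite directions along one spectral signature while others stay put, as can happen with gentamicin or amoxicillin near the minimum inhibitory concentration. Then I would classify control-subtracted cells with a nonlinear model and vote. Here the cloud moves as one, so nothing cancels, and averaging just reduces noise. I will average each tube, subtract that day's control mean and fit a linear model, holding out whole days. I will report the lowest dose whose score consistently exceeds untreated variation.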